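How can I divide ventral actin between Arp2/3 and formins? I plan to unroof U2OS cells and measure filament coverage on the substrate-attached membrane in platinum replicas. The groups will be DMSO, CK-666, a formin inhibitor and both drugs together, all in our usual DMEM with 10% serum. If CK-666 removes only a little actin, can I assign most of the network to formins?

No, because your subtraction assumes that CK-666 removes what Arp2/3 builds. Cultured mammalian cells can retain abundant branched networks when dosed in 2–10% serum. You would credit those survivors to formins and underestimate Arp2/3.

Get strong inhibition first. Hold the attached cells in DMEM with 0.1% fetal bovine serum for about 18 hours, then give 200 µM CK-666 for 4 hours in L-15, still with 0.1% serum. Put all four groups through the same media changes, DMSO included, so that starvation is not counted as a drug effect.

In U2OS cells, this clears branched actin from most ventral clathrin lattices, though inhibition remains incomplete. Its effectiveness at other structures isn't established, so use your replicas to score the fraction of each structure of interest that touches branched networks. Tally unbranched filaments separately, since CK-666 leaves those behind. Wherever branches remain common, a small drop in coverage cannot show that Arp2/3 contributes little.

Make your comparison against the starved DMSO group, and keep all surviving branched actin out of the formin share.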